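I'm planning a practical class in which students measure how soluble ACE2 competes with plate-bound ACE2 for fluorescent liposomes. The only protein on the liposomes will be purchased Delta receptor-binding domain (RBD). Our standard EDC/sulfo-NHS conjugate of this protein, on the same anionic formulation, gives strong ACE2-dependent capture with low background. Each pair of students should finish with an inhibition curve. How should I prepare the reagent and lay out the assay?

Most people would reach for the standard EDC/sulfo-NHS conjugate, and that is the right choice here. Direct coupling becomes a concern when you compare RBD variants, since it can silence one that is perfectly functional. Your class uses Delta alone, which works well when coupled directly, and your conjugate is already validated on these liposomes.

1. Work out the volume needed for all the plates, with some spare for pipetting errors, and make one batch for the whole class.
2. Activate the liposomes with freshly dissolved EDC and sulfo-NHS, using your established amounts and times. Keep Tris and glycine out of the reaction, because their amines compete with the protein.
3. Add Delta RBD at your normal ratio. Finish the reaction, remove unbound protein and store the conjugate as your protocol specifies.
4. Coat the plates with ACE2, then block and wash them in the usual way.
5. Have each pair prepare a serial dilution of soluble ACE2 and mix every dilution with the same amount of liposomes. Use one preincubation time across the class so that the curves are comparable.
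6. Transfer the mixtures to replicate wells. Include the ordinary references, which are liposomes without competitor for full signal and liposomes in blocker-only wells for background.
7. Incubate, wash with your detergent-free liposome buffer, and read fluorescence by your normal procedure.
8. Calculate percent inhibition as 100 × [1 − (sample − background)/(full signal − background)]. Plot it against the logarithm of soluble ACE2 concentration and fit a four-parameter logistic curve.

Ask the students to report the concentration giving half-maximal inhibition under these conditions. Go ahead and prepare the directly coupled Delta batch as you normally would.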